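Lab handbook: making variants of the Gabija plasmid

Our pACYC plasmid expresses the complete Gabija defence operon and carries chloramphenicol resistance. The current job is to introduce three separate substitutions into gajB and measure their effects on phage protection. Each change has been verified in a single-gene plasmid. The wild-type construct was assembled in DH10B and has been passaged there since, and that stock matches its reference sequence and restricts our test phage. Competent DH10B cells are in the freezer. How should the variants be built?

Use DH10B as usual. A cloning strain is a poor first host when it cannot tolerate an active defence operon, because the colonies that grow may all carry broken copies. Here, the operon already stays intact and active in DH10B, so there is no reason to look for another strain.

1. Amplify each mutant gene, and amplify the remainder of the operon plasmid as two overlapping fragments. Shorter products are easier to obtain than one long one.
2. Gel-purify and assemble the three pieces. Purification reduces carryover of template and unwanted products.
3. Transform DH10B, allow recovery and plate on 25 µg/mL chloramphenicol, which selects for the vector.
4. Sequence whole plasmids from several colonies, since PCR can introduce errors anywhere. Freeze verified clones in DH10B.
5. Run plaque assays with at least three biological replicates. Include wild type to define full activity, empty vector to define no protection, and a gajB deletion to show what losing the gene does.
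6. Divide the empty-vector titre by each test titre. This gives fold protection on a common scale.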